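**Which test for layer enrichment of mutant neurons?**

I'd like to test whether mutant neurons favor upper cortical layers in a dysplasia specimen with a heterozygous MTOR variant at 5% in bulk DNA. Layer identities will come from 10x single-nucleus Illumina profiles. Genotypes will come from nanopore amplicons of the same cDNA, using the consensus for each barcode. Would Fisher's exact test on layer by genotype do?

**Best answer**

The genotype counts matter more than the choice of test. Calls made that way can exceed the DNA prediction severalfold, and false mutants could distort your layer pattern.

Make a second call set in which each UMI must also be seen for MTOR on Illumina. For both sets, compare the mutant share of all genotyped nuclei, including glia, with 2 × 0.05 × mean(1 − 0.5^n). Here n is a nucleus's number of UMIs covering the variant, and equal allele expression is assumed. You should land around 5–10%.

If either set is several times above its prediction, require more read and UMI support. If the UMI-matched set is high, also recheck that 5% and sequence a verified variant-free sample.

A reasonable way forward is to decide which layers contain carriers from the UMI-matched calls. Leave layers with few genotyped neurons unresolved. Then test enrichment among the adequately covered layers using those calls, stratifying by UMI count at the site, since more molecules give more chances to detect a mutant allele.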